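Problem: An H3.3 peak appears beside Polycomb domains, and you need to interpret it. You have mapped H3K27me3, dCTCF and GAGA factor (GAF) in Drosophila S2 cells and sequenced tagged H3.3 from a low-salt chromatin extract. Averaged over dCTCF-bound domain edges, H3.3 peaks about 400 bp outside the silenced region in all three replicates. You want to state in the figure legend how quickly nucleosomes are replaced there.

Write "H3.3 is enriched," and do not add that this suggests faster replacement. Although H3.3 follows turnover genome-wide, at dCTCF-bound boundaries it peaks where metabolic labeling indicates lower turnover than in adjacent chromatin. Mention this in the legend. H3.3 abundance depends on both variant choice and residence time, so matching replicates cannot establish a rate.

To find the direction in your own cells:

1. Obtain new-histone labeling (CATCH-IT) and nucleosome density profiles from the same line.
2. Align boundaries on the H3K27me3 transition, with euchromatin always on the same side.
3. Average those with dCTCF within 1 kb separately, since pooling classes hides opposite behaviors.
4. Compare labeling under the H3.3 peak with labeling on its flanks, and let that decide the direction.
5. Confirm that both signals rise at GAF sites, your positive control.
6. Check whether any dip survives accounting for occupancy, because fewer nucleosomes can also mean less label.

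Lower turnover is the likely direction, but the evidence is limited to averages from one cell line. Its size and mechanism are unsettled.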